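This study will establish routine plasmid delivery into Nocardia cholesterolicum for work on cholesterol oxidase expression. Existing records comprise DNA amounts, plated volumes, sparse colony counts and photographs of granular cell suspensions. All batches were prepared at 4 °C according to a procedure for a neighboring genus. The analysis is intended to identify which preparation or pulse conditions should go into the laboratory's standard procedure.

The primary comparison will be cold versus room-temperature washing, because cold can clump this organism and pulse optimization would leave those clumps in place. Independent cultures will each be split between the treatments, with final density, pre-pulse chilling and pulse settings matched. We will report microscopic aggregation alongside colonies ÷ (µg DNA × fraction plated). Yields will not be normalized to survivors, since an entire clump produces one colony. Prior support is slight, so warmer washing will become standard only if it consistently helps, and improvement will not be taken as proof of mechanism.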